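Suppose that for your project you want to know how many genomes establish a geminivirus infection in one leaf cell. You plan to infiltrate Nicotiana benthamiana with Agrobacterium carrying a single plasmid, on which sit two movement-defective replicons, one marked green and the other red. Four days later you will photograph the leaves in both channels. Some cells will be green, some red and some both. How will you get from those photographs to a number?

Each cell's colour records which founders it happened to draw. If the draws are independent and Poisson-distributed, a cell shows both colours only when it gets at least one of each. Make one colour scarce, and even cells with several founders will often miss it.

Now, you will be tempted to assume 50:50 and convert the double-positive fraction directly. But linked replicons can contribute very unequally. One tomato yellow leaf curl virus construct does so in this plant, with green in the minority, and we don't know why. Assuming equality can cost you up to about half the founder number. That fraction alone gives only a lower bound.

So keep three tallies: green-only, G, red-only, R, and both, B. Among red-positive cells, the proportion lacking green is R/(R + B), and this equals exp(−λg). Rearrange, and the green mean is λg = ln(1 + B/R). Likewise, λr = ln(1 + B/G). Add them for the total, and divide λg by that total for green's share.

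We haven't established this estimate's accuracy against a known founder number, so state your assumptions. Then, linked reporters or not, let the three counts tell you the share.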